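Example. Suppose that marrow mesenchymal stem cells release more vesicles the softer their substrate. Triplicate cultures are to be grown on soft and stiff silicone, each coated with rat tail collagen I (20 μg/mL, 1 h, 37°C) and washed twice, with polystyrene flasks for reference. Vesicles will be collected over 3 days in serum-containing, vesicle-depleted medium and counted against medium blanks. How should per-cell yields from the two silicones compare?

I'm given that softer substrates increase vesicle release, so I need to ask whether anything in this preparation would hide or reverse that effect.

My first thought is the collagen. It engages integrins and changes spreading, so it could alter vesicle output in its own right. That matters when comparing coated silicone with an ordinary flask, where coating, surface chemistry and stiffness all change together. But both silicones receive the same coating, so its effect is shared. To overturn their order, collagen would have to adsorb very differently on two chemically similar surfaces, or form a layer thick enough to mask them. At 20 μg/mL for an hour, followed by two washes, I expect a thin adsorbed film, far short of a gel that could mechanically isolate the cells. Modest differences in coverage are possible, but I see no reason to expect a reversal.

I also wonder about cell number, since attachment and growth over three days may differ with stiffness. That could distort yield per flask or per cell seeded, but counting the cells actually present largely deals with it, provided both cultures remain healthy. Residual serum particles are similarly manageable, because both groups use the same medium and the blanks estimate that background. They would obscure the result only if the cells added very little above it.

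I therefore expect the soft silicone to give more vesicles per cell than the stiff silicone, after blank subtraction and normalisation to viable cell counts. The supposition gives me the direction but no fold change. I would treat the two silicones as the test of stiffness and the polystyrene as a reference for routine culture, without attributing every difference from the flasks to stiffness.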